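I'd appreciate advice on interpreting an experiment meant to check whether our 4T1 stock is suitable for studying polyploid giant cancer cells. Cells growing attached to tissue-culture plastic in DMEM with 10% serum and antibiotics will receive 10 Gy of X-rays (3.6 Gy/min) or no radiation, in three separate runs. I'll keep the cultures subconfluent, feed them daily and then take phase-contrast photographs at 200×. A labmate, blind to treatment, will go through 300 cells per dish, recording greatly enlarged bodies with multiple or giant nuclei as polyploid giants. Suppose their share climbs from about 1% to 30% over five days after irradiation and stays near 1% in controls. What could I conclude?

The first thing to consider is whether something else could pass for a giant cell. 4T1 cells grow in cohesive islands, and irradiation produces debris. On plastic, however, giants spread flat, with nuclei visible inside one continuous cytoplasm, whereas dying cells are usually rounded and refractile. Subconfluence limits crowding, feeding removes debris, and photographing attached cells avoids clumping from trypsinisation. Mistakes would have to account for nearly 90 of every 300 cells to explain your result, which is implausible at 200×.

The handling has other effects, too. Daily feeding discards detached cells, so giants can become proportionally commoner as ordinary cells die. For the original 1% to reach 30% by enrichment alone, though, about 98% of the other cells would have to disappear while the giants all persisted. A 10 Gy dose prevents most cells from forming colonies, but many stay attached for days, and p53-deficient 4T1 cells readily replicate their DNA again after failed divisions. New formation is much the likelier explanation. The serum, antibiotics and plastic are shared with controls that stay at 1%, and an exposure lasting under three minutes adds little handling stress.

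You could conclude that your stock reproducibly generates cells with polyploid giant morphology after 10 Gy, reaching about 30% of attached cells by day five, and is suitable for the work you have in mind. DNA staining would establish their actual ploidy, and longer observation would show whether they survive and produce progeny, but those are questions for the study that follows.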